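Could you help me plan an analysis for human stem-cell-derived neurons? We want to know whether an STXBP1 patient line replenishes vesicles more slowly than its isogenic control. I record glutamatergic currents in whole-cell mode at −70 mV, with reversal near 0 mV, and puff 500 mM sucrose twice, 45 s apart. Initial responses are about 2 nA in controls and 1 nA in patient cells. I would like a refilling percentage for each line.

Build the experiment around measuring access resistance before both puffs. Sucrose exposure can increase it, so more voltage is lost at the pipette during the second response and a simple charge ratio understates recovery. Be prepared for something like a doubling, but that expectation rests on sparse evidence and may not hold in your cells.

1. Insert a 5 mV hyperpolarizing step about 100 ms before each puff. Divide the step by the peak capacitive current, so that 0.5 nA means 10 MΩ. Readings taken only at the beginning and end can overlook a temporary increase.

2. Fix exclusion limits beforehand, and compensate series resistance if it remains stable. For each line, give both resistances and their ratio.

3. Multiply each response's current I by its uncompensated resistance R. If this is an appreciable part of your 70 mV driving force V, replace every sample with I/(1 − IR/V), using magnitudes. Then subtract the plateau and integrate. This is only a sensitivity analysis, since it assumes a linear conductance and neglects dendritic clamp errors and changes within a puff.

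4. Plot recovery against the first peak times the resistance increase, I × ΔR. If it slopes downward, reduce the currents by partial block with a slowly dissociating AMPA receptor antagonist. A higher ratio would point to a recording contribution.

5. Record both lines identically and verify that their resistances change similarly. Your unequal amplitudes matter most here. With perfect refilling, the peak ratio is about 1/(1 + IΔR/V), so adding 8 MΩ predicts 0.81 for controls and 0.90 for patient cells. Charge is usually less distorted, but this bias could conceal a real patient deficit.

Describe your outcome as relative recovery of sucrose-evoked charge at 45 s. A true percentage would additionally require showing that the pool was fully emptied and that receptors had recovered from desensitization.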